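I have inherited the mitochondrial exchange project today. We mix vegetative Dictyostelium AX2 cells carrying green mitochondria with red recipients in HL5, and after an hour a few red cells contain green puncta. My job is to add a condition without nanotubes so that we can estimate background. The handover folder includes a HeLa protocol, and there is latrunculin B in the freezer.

These cells are Dictyostelium, so losing F-actin need not mean losing tubes. Latrunculin B at 10 µM would multiply them about 25-fold, perhaps supported by microtubules, and my background could exceed my signal. They form in 5 µM latrunculin A too.

I'll order cytochalasin D and use 50 µM, which should leave none detectable even with latrunculin B present. The evidence is slim, so I'll count tubes live in vehicle, each drug and the combination, matching DMSO. I'll subtract the cytochalasin background only if latrunculin alone gives many tubes and both cytochalasin dishes give essentially none.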